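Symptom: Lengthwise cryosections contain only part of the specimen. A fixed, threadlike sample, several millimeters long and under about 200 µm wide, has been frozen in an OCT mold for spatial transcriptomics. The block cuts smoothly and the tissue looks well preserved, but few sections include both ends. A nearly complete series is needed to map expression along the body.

The usual reflex is to realign the block face or cap it with fresh OCT. Neither moves a specimen that froze slanted or bowed, and one degree can cost half the series.

Instead, cut a plain OCT bed flat on the chuck, preserving the head angle and chuck rotation afterward. Transfer the cold specimen, cleared of old OCT, so that it touches the bed throughout. Freeze it under a little chilled OCT, retract the head and approach again. It now parallels the cut. RNA evidence is sparse, so compare integrity on spares with and without transfer.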